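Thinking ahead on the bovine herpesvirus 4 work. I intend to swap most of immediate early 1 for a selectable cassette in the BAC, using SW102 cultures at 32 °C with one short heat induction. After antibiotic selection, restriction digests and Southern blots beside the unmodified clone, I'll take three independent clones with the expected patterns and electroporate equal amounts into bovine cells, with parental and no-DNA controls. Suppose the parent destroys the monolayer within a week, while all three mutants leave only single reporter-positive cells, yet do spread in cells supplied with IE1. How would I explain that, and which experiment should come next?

The explanation would be that IE1 is required for productive replication and spread in these bovine cells. The next experiment should be a single-cycle time course to find where the mutant stalls.

Single reporter-positive cells show that the BAC entered and was expressed, while the parent shows that the cells and electroporation support infection. Spread when IE1 is supplied shows that the mutant genomes have everything else they need.

A large BAC can rearrange in recombination-capable bacteria, but that would not account for this result. SW102 keeps its recombination genes repressed at 32 °C, the induction is brief, and the digests and Southern blots would expose substantial losses. A small unseen change would have to affect all three independent clones and also be corrected by IE1 alone. Damage to another essential gene would leave the mutants unable to spread in the complementing cells too.

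For the time course, use mutant virus from the complementing cells to infect ordinary and IE1-supplying cells at matched multiplicity, alongside the parent. Sample at roughly 6, 12, 24, 48 and 72 hours for IE2, early and late transcripts, viral DNA and infectious yield, titrating on complementing cells. Reduced early transcripts would place the block at gene activation. Normal early expression without DNA amplification would point to genome replication, and normal DNA and late expression without infectious progeny would point to assembly or release.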